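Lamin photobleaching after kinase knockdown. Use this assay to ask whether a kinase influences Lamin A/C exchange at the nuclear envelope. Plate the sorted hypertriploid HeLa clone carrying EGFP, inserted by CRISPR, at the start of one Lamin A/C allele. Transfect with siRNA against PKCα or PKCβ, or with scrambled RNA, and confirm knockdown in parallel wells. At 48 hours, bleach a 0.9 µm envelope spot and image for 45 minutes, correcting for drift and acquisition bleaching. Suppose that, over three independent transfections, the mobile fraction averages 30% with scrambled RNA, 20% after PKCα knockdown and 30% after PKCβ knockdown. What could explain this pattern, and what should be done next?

The pattern suggests that PKCα promotes Lamin A/C exchange at the envelope, while PKCβ has no detectable effect at the depletion achieved. Phosphorylation loosens lamin assembly, so losing PKCα could leave more subunits locked in the lamina, reducing the share that exchanges within 45 minutes by a third. PKCα might phosphorylate the lamin directly or act through another protein.

Could the EGFP insertion have altered the amount of Lamin A/C enough to mislead us? Only one allele of probably three or more is tagged, so any change in total protein should be modest. More importantly, all three groups are the same clone. An altered baseline might shift the absolute mobile fractions, but it would not explain a drop confined to PKCα knockdown, so the comparison stands.

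Next, check that the drop appears in each transfection, treating the three transfections as the replicates. Confirm it with a second PKCα siRNA, then rescue with siRNA-resistant PKCα alongside a kinase-dead version. A return to about 30% with only the active enzyme would show that its catalytic activity is required. To find the mechanism, compare Lamin A/C phosphorylation in control and depleted cells by mass spectrometry, and mutate the sites that respond. If those sites carry the effect, alanine substitutions should lower mobility in control cells, while phosphomimetic substitutions should help sustain exchange after PKCα knockdown.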